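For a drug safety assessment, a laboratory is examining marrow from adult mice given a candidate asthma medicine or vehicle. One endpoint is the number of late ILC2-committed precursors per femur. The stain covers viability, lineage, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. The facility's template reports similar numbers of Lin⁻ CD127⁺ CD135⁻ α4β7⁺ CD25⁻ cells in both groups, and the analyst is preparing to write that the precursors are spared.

**What would that quick conclusion get wrong?**

It would declare cells unharmed that were largely never counted. Because α4β7 drops when IL17RB emerges, the template favours uncommitted progenitors and could miss even severe depletion of late precursors. It can also admit mature ILC2s that lack CD25.

**How should the endpoint be measured?**

Leave α4β7 and CD25 unrestricted. From viable Lin⁻ CD127⁺ CD135⁻ singlets, choose ST2⁻ IL18Rα⁺ events and then their PD-1⁻ IL17RB⁺ subset. IL18Rα positivity is appropriate because this receptor outlasts commitment, fading only once ST2 is present. Use fluorescence-minus-one thresholds, divide target events by live singlet events, and multiply by viable cells per femur.

**What needs checking before the report is signed?**

The share lost to an α4β7 gate is not precisely known, so backgate the targets onto the old template in each group. Support for these stages is still limited, and treatment might change marker expression. Confirm that the cells lack T-bet and RORγt and that sorted cells from both groups produce ILC2s in culture.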